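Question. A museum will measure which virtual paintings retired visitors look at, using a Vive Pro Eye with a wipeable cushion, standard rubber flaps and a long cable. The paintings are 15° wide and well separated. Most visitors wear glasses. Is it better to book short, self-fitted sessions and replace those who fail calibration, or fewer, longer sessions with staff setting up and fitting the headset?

Model answer. Ordinary tracking error of a degree or two matters little with targets this large.

The weightier detail is that personal eyewear must squeeze past pliant parts of the equipment. Parts deflected in this way can obscure a sensor's lighting, so that a pass-or-fail test screens people by accidents of fit.

Here, frames meeting flaps would put most visitors at risk of needless rejection, and replacements would tilt the sample towards the minority without glasses.

The longer sessions are better. Glasses tend to trap this headset's flaps against the lenses, hiding the infrared illuminators even when the visitor sees normally. Together with fog, this probably produces many avoidable failures. Staff should warm the headset before opening, check for misting, and fold the flaps down while guiding it over the frames. If calibration fails, they should remove it, check both causes and try again. Most wearers should then calibrate, but their accuracy and precision remain poorer, so the pilot that sets the gaze regions must include them.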